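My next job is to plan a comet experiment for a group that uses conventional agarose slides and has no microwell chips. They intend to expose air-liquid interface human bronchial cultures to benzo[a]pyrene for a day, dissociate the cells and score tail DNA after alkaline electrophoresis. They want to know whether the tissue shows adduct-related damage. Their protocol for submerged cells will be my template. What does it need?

I need hydroxyurea and cytarabine to turn adduct repair into lasting breaks. Copying the usual 1 mM and 10 µM is tempting, but on CometChip those amounts damage vehicle controls in this tissue. Slides probably won't spare me that. I'll begin with 0.25 mM and 2.5 µM, respectively, supplied basally for all 24 hours. Since my readout differs, I'll titrate around that pair, including zero, against vehicle and 0.57 µg/cm² benzo[a]pyrene. I'll adopt it if damage shows, cytotoxicity doesn't increase and controls don't exceed 20–30% tail DNA.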